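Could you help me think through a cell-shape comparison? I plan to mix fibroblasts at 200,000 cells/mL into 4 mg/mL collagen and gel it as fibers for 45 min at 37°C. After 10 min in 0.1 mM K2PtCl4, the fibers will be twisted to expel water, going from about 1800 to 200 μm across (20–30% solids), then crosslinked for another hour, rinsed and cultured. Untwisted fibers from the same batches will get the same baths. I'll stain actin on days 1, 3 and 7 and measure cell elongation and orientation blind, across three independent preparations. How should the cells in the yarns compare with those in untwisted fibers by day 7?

By day 7, cells in the yarns should be more elongated and much more strongly aligned than those in untwisted fibers. Expect spindle-shaped cells with actin bundles running along the yarn, tilted to follow the twist near the surface. Cells in untwisted fibers should spread too, but with more branched shapes and a wider range of angles.

The main reason is contact guidance. Twisting draws the collagen fibrils into tightly packed, roughly parallel helical paths, and fibroblasts extend along them. The untwisted gel remains a loose network that allows protrusions in many directions. Cell traction may produce some axial alignment there, especially if the ends are anchored, so orientation will probably separate the groups more clearly than elongation does.

An 80-fold reduction in cross-section sounds as though it could crush the cells, but the lost volume is water draining out between fibrils. Your cells would end up at roughly 16 million per mL, which at a few picoliters each is only around 5% of the yarn's volume. The yarn is also still 70–80% water, comparable to tendon or dermis, and fibroblasts generally tolerate compaction of collagen gels well. Some may be injured during twisting, but it would take widespread death to spoil a comparison of shape. The platinum exposure is dilute, lasts about 70 minutes and is shared by both groups, so it is unlikely to explain a difference between them. Afterward, no cell in the yarn is more than about 100 μm from the medium, which is close enough for oxygen supply.

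The difference may be modest on day 1, while cells are still spreading in the dense matrix, but it should be evident by day 3 and clear by day 7. Measure angles relative to each fiber's long axis, and use the three preparations as your replicates.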